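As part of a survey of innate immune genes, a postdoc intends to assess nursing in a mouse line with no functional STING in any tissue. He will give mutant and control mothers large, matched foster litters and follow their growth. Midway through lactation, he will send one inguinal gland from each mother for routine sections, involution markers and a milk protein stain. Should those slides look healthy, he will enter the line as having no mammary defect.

That entry would be wrong. Under these conditions, the inguinal #4 gland has slightly small alveoli, normal involution markers and abundant β-casein, yet the same mother's thoracic #3 gland has already involuted. This regression probably contributes to the litter's poor growth. The milk protein stain offers no reassurance, since it remains strong while the pups fall behind.

The essential revision is to send #3 and #4 from each mother, controls included, as distinct specimens. He should also look over the other three pairs during dissection. For each specimen, he needs H&E plus pSTAT3, cleaved caspase-3 and pSTAT5 staining. Depleted alveoli with the first two markers up and the third down identify involution.

Mutant #3 should be judged against control #3, and mutant #4 against control #4, with the number of mothers as the sample size. Throughout nursing, he should keep litter size steady by replacing any pups that die, noting the losses and the teats in use.

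Approve the plan once both positions are on the order, and require a separate survey entry for each.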